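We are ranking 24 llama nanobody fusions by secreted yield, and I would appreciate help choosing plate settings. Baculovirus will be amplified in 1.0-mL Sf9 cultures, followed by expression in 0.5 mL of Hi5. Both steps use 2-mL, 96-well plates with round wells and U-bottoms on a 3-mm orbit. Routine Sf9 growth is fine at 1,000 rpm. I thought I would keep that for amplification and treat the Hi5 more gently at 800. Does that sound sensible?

Run both steps at about 1,200 rpm. With slower shaking in these wells, Hi5 tend to sink and grow poorly, which could distort your ranking. Amplification is vulnerable too, because infection enlarges Sf9 until a speed that suspended them when healthy may no longer do so. Your 1,000 rpm supplies only about 70% of the recommended acceleration.

The evidence for the exact setting is limited, so confirm it with Hi5 and swollen, infected Sf9. As soon as the platform stops, look for sediment, then check that seals are dry and viability is preserved.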